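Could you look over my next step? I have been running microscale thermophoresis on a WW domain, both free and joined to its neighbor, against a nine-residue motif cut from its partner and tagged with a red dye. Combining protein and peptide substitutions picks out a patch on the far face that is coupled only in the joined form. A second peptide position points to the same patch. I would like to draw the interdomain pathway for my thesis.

Hold the drawing until you have tried a longer peptide with native flanks. Your patch could lose its coupling despite unchanged affinity, leaving the constructs looking similar. Both positions you tested sit in the same short, tagged ligand, so their agreement cannot settle this.

Rerun the patch cycles and a few uncoupled controls in both constructs. Calculate joined minus free coupling at each length, with propagated errors. Attribute persistent differences to the neighbor, and call vanishing ones ligand-specific. If anything changes, relocate the dye to distinguish its contribution from length.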